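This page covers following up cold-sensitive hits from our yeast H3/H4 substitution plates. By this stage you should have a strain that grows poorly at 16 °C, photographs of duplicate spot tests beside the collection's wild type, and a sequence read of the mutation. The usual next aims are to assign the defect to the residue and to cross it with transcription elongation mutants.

A hit can arise from the substitution, from the strain background, or from changes acquired during propagation. Duplicate spots cannot separate these.

1. Measure DNA content by flow cytometry before any cross, using known haploids and diploids. Diploidized stocks keep their markers and mate, but their triploid progeny give dead spores that mimic synthetic lethality.
2. Remake the allele unless someone has already validated it this way. This matters most, because even severe defects can vanish or deepen. Transform the cassette into a haploid with one H3-H4 locus replaced by another marker and one intact.
3. Select the new marker, check loss of the old one, and do flanking PCR and sequencing to prove correct replacement. Cross in the second locus deletion, since wild-type histone can mask defects.
4. Make a wild-type control alongside, so that only the substitution differs.
5. Verify ploidy and freeze immediately to limit further change. Spot several independent isolates at 16 °C and 30 °C, since rebuilt strains may be sick at both.
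6. Name the substitution as the cause only when the defect recurs and cosegregates with it. A mismatch alone does not show what differed in the original.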